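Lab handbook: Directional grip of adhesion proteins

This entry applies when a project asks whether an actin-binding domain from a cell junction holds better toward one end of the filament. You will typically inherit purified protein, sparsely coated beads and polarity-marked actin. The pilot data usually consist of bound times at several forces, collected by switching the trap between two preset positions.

Run slow ramps before assigning a preference to the protein. Switching the trap loads bonds abruptly and can generate an asymmetry of its own. This is known from one dynein fragment and the mechanism is unproven, so check each new protein.

1. Fix the trap and sweep the stage both ways at 5–6 pN/s to avoid the loading spike. For weak binders, use 0.025 pN/nm and 225 nm/s.
2. Reject rebinding that occurs before the bead recenters, because those bonds start under load.
3. Fit the last 200 ms of each attachment to obtain r(F), because compliance makes the real loading rate lower than nominal.
4. Convert ruptures to rates with k(F) = r(F)p(F)/S(F), so that the assays can be compared. Here p is rupture-force density and S is the fraction surviving to F.
5. Bootstrap intervals and compare the directions' rupture forces by a Kolmogorov–Smirnov test. Include a known asymmetric binder so that a null result is meaningful.
6. Overlay ramp and switching rates from one preparation for each direction. Report any mismatch as protocol dependence, since extra events cannot remove it.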